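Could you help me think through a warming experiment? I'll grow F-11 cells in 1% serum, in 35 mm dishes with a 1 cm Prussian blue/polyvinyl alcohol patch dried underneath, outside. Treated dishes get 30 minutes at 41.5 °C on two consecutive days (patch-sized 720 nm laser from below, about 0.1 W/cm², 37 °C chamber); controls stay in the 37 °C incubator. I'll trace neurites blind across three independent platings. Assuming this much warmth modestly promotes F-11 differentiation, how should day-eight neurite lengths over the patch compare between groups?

The laser energy passes first into the patch, where much of it becomes heat that crosses the plastic to the cells. The Prussian blue and polymer remain outside, so neither can enter the medium. Some light will pass through, however, and could itself influence neurite growth. The incident dose is about 180 J/cm² per session, but Prussian blue absorbs strongly near 720 nm, leaving the cells only a fraction. To erase the expected difference, that remainder would have to inhibit growth as much as warming promotes it, which is unlikely at this low irradiance. Any stimulation would add to the difference, affecting its attribution but not its direction.

Heat also spreads sideways, and cells can divide or migrate before tracing, diluting the warmed population. Low serum limits division, though, and migration over roughly hundreds of micrometres is small beside a 1 cm patch. Most cells traced there should therefore be those warmed, or their descendants.

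Day-eight neurites over the patch should be modestly longer on average in treated dishes than in controls, with overlapping distributions. Assigning the entire gain to heat would additionally require a comparison such as dishes warmed to 41.5 °C without light, but the prediction stands.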